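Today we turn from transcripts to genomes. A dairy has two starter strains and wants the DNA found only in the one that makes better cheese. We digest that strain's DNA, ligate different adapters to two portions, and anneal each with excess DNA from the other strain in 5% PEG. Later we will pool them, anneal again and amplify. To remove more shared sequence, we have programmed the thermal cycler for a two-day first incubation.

That wait pays only if you push the second annealing harder. Pool without denaturing, and add a quarter volume of 55% PEG to reach 15%. Why? Exponential amplification needs duplexes bearing both adapters, and these form from leftover single strands. After two days, those strands are so scarce that pairing has almost stopped. PEG crowds them together and restarts it. Leave the buffer alone and you may get no library whatsoever. The rough 18-hour limit rests on thin cDNA evidence, so for genomes, try several durations with and without extra PEG.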